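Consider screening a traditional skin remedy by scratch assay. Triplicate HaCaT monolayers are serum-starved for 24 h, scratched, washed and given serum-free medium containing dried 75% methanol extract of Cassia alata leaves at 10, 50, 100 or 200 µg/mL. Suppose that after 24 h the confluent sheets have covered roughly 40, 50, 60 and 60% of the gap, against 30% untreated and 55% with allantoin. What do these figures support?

The scratch assay was built around adherent monolayers that stay attached, survive the treatment and advance into a cleared strip. HaCaT keratinocytes suit it well, since they move as coherent sheets and tolerate a period without serum. Drying the extract also removes the methanol as a meaningful concern.

I did consider toxicity, because Cassia alata leaves contain anthraquinones and there is no serum protein here to bind them. However, dying or detaching cells would generally leave a wider gap. To explain your result, injury would have to mimic a doubling of coverage, which is hard to reconcile with sheets that remain confluent and advance further as the dose rises. Mild toxicity might contribute to the levelling off at 200 µg/mL, as might simple saturation, but it would be hiding some benefit at that dose.

The assay also counts any coverage as closure, whether it comes from migration, spreading or division. Starvation followed by serum-free medium limits division without abolishing it in HaCaT cells. Movement is therefore the likelier main contributor over 24 hours, although a claim about migration alone would need a division block.

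Taken as given, your figures support a dose-related promotion of keratinocyte gap closure in vitro, reaching about twice the untreated coverage at 100 µg/mL with no further gain at 200 µg/mL. That is comparable to allantoin, as 60% against 55% is too close to claim superiority. It is a positive screen consistent with the traditional use, though it does not yet demonstrate healing in skin.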